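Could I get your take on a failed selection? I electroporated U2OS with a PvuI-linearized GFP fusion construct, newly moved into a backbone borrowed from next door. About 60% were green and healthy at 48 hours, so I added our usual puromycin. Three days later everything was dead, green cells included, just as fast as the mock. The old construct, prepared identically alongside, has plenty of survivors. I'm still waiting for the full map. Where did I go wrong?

My bet is that the borrowed backbone doesn't carry puromycin resistance. Many GFP vectors use neomycin instead. Your green cells show that delivery worked, and the old construct shows that the selection is survivable.

In order of likelihood:

1. The marker is different or absent. Ask next door which drug they use in mammalian cells, or send the plasmid for whole-plasmid sequencing. For U2OS, typical starting points are 400 to 800 µg/mL G418, 100 to 200 µg/mL hygromycin or 5 to 10 µg/mL blasticidin, confirmed by a kill curve.
2. PvuI cuts the resistance cassette in this backbone. Check the sequence and run the digest on a gel, remembering that a single band doesn't tell you where it cut. If so, choose a unique site in the bacterial portion.
3. The puromycin gene is present but barely expressed. Your cloning may have removed its promoter, or left a stop codon or frameshift ahead of a 2A-linked marker, which needs recloning. A weak IRES-driven marker may just need the lowest dose that kills the mock.

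I'd get the sequence before repeating. If you can't wait, electroporate cut and uncut plasmid side by side and select at 48 hours, keeping an untreated dish of each. Early survival with only the uncut plasmid implicates PvuI. The spare dishes can then go into the right drug, or be sorted for stable GFP after two weeks.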